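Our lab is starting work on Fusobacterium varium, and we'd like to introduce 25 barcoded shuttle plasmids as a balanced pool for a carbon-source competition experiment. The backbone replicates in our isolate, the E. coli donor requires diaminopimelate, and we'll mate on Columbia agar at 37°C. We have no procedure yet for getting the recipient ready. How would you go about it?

You are choosing a preparation for a new host, in a job that needs many independent transfers. It is tempting to adopt whatever helps elsewhere, but the beneficial stress is a property of each organism, and a wrong guess can cost most of the possible yield. For you, that would mean barcodes missing before the competition starts.

A useful lead comes from F. animalis, where baseline transfer is only 10^-8 to 10^-7 per recipient. A 15-minute exposure to 12% ethanol lifts it about fourfold, while an equal time at 42°C does not significantly help. This is known for one strain and has no established explanation, so F. varium could differ.

Divide each of several independent cultures three ways: 12% ethanol for 15 minutes, 42°C for 15 minutes, and untreated. Wash all portions before adding donor, and start with about a billion recipients each so that rare transfer is countable. Measure survival, lowering the ethanol dose if it is poor, and pick the condition giving the most transconjugants per mating.

Your 25 barcodes need about 155 independent transconjugants for 95% confidence. Divide that by your measured efficiency to get the recipient number, which at the untreated F. animalis rate would be roughly 1.6 to 16 billion.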